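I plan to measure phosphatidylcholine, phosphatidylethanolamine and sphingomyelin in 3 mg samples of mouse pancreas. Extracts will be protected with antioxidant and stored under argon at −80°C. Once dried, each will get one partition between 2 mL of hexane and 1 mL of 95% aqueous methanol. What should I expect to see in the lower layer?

Oxidation is the usual fear, but your antioxidant and cold, inert storage address that.

The other thing I look at is any step where part of a sample gets discarded. Such steps skew a profile when some analytes have an appreciable tendency to go with the waste. This very partition does that to ceramides: at 5% water, their methanol-layer signal is less than half that obtained without water, across chain lengths.

Your list, however, consists of three phospholipid classes with strongly polar head groups. All three favour methanol from 0% to 5% water, and the water either matters little or helps slightly. Sphingomyelin has a ceramide backbone, but its phosphocholine head keeps it in the lower layer.

Expect good retention of all three, with triglycerides and cholesteryl esters largely gone. Keep the 95% methanol, vortex, centrifuge, and analyse the lower layer as planned.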